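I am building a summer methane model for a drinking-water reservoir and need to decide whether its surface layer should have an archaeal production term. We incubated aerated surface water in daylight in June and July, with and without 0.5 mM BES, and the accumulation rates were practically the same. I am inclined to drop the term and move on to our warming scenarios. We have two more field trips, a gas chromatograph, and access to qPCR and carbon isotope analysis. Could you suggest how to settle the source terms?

Most people would first set the archaeal term to the control rate minus the BES rate, which here gives zero. That could carry a false assumption into every warming scenario, because BES can stimulate methane production in lit, oxygenated water, sometimes many-fold.

The difference equals eM − S, with M being methanogenesis, e the fraction blocked, and S the added net production. Your matching rates could conceal inhibition offset by stimulation, even if the inhibitor worked perfectly. Keep the term open and use both trips as follows.

1. Give priority to measuring methanogens directly. Assay mcrA and 16S rRNA genes and transcripts at the beginning and end, above all in unamended water.

2. Incubate control and BES bottles in light and darkness. Add a treatment at about 500 µmol photons per square metre per second, plus sterile-filtered water with and without BES to check for abiotic production. Similar rises under BES and bright light hint at phototrophs, though light also suppresses oxidation.

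3. Sacrifice triplicates several times during the first day, tracking oxygen. Test slopes two-sidedly, and fit longer runs piecewise.

4. Normalize transcripts to recA for phnJ (methylphosphonate cleavage), pmoA (oxidation), and the pigment synthesis reductases DPOR and COR. A rise in the last two under BES warns that other organisms are responding, although their link to methane is only correlative.

5. Where oxidation is negligible, calculate δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial) from concentrations C and carbon isotope values δ. BES-stimulated methane can be as light as archaeal methane, so this cannot decide the matter alone.

If sensitive assays find no methanogens on either trip, omitting the term is defensible. If they are active and BES lowers production, retain it with an uncertain size. Otherwise, run the scenarios both ways. Calibrate total net production against the unamended bottles, and apply no fixed correction for stimulation, since it changes between dates.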